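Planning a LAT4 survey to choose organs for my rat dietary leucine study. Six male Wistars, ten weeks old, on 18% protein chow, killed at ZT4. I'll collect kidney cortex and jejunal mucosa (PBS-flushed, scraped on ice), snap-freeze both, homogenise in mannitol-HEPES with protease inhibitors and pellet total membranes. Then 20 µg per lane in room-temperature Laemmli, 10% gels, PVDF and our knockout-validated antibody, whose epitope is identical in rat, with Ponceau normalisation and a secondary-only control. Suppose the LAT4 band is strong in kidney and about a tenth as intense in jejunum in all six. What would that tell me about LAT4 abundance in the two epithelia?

Six matching rats would make chance an unlikely explanation, but any bias in preparing one tissue would also repeat six times. LAT4 is basolateral, so I would lose much of it in a brush-border preparation. Although my mannitol buffer resembles the start of one, I have no magnesium precipitation and am pelleting total membranes, so it should be recovered from both organs. The identical epitope and knockout validation also leave me little reason to doubt the band.

My 20 µg does represent different mixtures of cells. Cortex is mostly tubules, whereas a scrape includes crypts, lamina propria and mucus along with villus enterocytes. Ponceau cannot correct that dilution, though I would struggle to get tenfold from it in such an epithelium-rich sample. Killing at ZT4 catches the gut during the resting phase, which limits the comparison to that hour without making it wrong.

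Degradation is harder to dismiss. Jejunal mucus carries pancreatic proteases that a PBS flush won't entirely remove, and thawing and homogenising give them access to basolateral membranes. My inhibitors protect the homogenate, but the reversible ones leave with the supernatant, while enzyme trapped in mucus can travel with the pellet. I then add Laemmli at room temperature. That sensibly avoids aggregating a hydrophobic transporter, but SDS can unfold substrates faster than it disables robust proteases. Kidney has no comparable pancreatic load. A single cut could remove my epitope while the Ponceau lane still looks acceptable, and the secondary-only control would reveal nothing.

I would therefore read the result as about tenfold less intact LAT4 recovered per microgram of jejunal membrane protein, with the true epithelial ratio unresolved. Proteolysis is only a risk, but plausible enough that I wouldn't drop jejunum on this blot. I'll process a mixture of kidney and jejunal tissue alongside each alone, matching the kidney input per lane. If the kidney signal survives, I'll accept with reasonable confidence that jejunal mucosa has substantially less LAT4 at ZT4.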